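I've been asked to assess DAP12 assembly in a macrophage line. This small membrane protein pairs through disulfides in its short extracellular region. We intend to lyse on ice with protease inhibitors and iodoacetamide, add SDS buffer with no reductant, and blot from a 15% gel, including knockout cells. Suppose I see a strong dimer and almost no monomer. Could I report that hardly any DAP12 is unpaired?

Oxidation in the tube is what people will ask about, but the iodoacetamide is there to limit it. The weaker point is that I'd be arguing from an absent band after choosing not to take the sample completely apart. Protein that remains in large, irregular assemblies gets spread along the lane or held at the top. An empty position can then mean either that a species is rare or that it never arrived.

If unpaired DAP12 were held up like that, I'd overstate how complete assembly is. This is only a suspicion, drawn from the p75 receptor C-terminal fragment. Without reductant, that fragment can smear and yield little monomer despite blocked thiols, probably through aggregation.

The p75 fix is 1% β-mercaptoethanol, a fifth of standard strength, which removes the smear but preserves the Cys257-linked dimer. That bond is transmembrane, though. DAP12's may be more accessible, so copying the recipe could manufacture monomer. I'll first image the entire lane, well included, against the knockout. If it's clean, I'll stay without reductant and report that dimer predominates on the blot. If there's a specific smear, I'll titrate from zero up to 1%, with a 5% control and spacer lanes. Monomer appearing as smear fades, with dimer undiminished, would suggest a hidden pool. If monomer appears at the dimer's expense, I'll lower the concentration.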